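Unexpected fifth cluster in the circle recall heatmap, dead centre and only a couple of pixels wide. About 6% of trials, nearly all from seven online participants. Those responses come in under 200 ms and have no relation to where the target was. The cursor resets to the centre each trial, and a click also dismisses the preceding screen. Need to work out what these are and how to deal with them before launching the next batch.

These are almost certainly carry-over clicks: a double click dismisses the preceding screen, then registers at the reset cursor position. Under 200 ms is too fast for an aimed response. Seven people could be habitual double clickers, have bouncing mouse switches, or be clicking through to finish sooner.

I can tell which from their other trials. Normal accuracy suggests accidents, while poor accuracy throughout suggests rushing. I'll also try double clicking and holding the button in the task myself, in case one screen advances on the press and the next records the release.

For the next batch, I'll advance with the space bar, require a fresh press and some cursor movement, and ignore but log clicks in the first 300 ms. Any targets at the very centre will need an exemption from the movement rule. If the cluster survives a pilot of ten people, I'll check whether the code saves default coordinates when no response is captured.

In the existing data, I'll drop all responses under 200 ms and check for slower ones with no movement. Excluding by position alone would remove real responses, while keeping these would mimic a pull towards the centre. I'll set a participant cutoff before relaunching, say over 20% invalid trials, and report results with and without those seven.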